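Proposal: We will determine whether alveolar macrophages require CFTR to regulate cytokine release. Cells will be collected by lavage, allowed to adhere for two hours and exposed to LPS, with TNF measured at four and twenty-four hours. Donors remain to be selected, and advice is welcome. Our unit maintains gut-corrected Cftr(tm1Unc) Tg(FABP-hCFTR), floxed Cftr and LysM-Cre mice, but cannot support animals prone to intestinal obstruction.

Review: Whichever line is chosen, the proposal lets a genetic label stand for a measured loss. Engineered negatives can retain a good deal of function, which erodes the contrast being sought. A standard "kinase-dead" mutation, for example, can leave an unusual kinase with around half its activity.

The convenient choice here, the gut-corrected line, has its own version of this problem. Its marrow-derived macrophages express the supposedly intestine-specific human transgene, and expression is reported in alveolar cells too. Whether this restores function is unsettled, but normal TNF release could not be read as evidence that CFTR is dispensable.

I recommend crossing the floxed and LysM-Cre lines, keeping the rescue transgene out and using Cre-matched controls. Measure deletion efficiency in the lavaged macrophages, since that can be incomplete too. The methods should specify RT-PCR on DNase-treated RNA for both the deleted mouse region and human CFTR, positive controls for each, and a protein check with an antibody detecting both species.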